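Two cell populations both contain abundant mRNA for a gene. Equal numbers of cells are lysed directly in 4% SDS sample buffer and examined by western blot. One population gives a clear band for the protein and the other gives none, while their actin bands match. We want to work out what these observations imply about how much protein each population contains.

Within the linear range, signal is proportional to cells loaded × protein per cell × fraction recovered. Anything below the detection limit looks blank. Actin checks loading but cannot establish the target's recovery, which may be incomplete even in 4% SDS. A blank lane therefore leaves two unknowns.

To separate them, hold protein per cell constant and vary extraction. Divide each culture into equal washed pellets. Lyse one in ordinary sample buffer and one in buffer also containing 300 mM NaCl, at 50 µL per million cells. Sonicate and heat identically, blot equal cell equivalents together, and normalize whole, unsaturated bands to actin.

Since paired pellets started with equal protein, a reproducible gain points to better recovery. Verify the band by knockdown and adopt salt throughout. Positive samples may strengthen too, turning absent versus present into low versus high. Without a gain, keep the ordinary buffer and conclude only that the protein is undetectable under these conditions.

Support is qualitative and limited to RGC-32, so test your own target before investigating synthesis or degradation.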